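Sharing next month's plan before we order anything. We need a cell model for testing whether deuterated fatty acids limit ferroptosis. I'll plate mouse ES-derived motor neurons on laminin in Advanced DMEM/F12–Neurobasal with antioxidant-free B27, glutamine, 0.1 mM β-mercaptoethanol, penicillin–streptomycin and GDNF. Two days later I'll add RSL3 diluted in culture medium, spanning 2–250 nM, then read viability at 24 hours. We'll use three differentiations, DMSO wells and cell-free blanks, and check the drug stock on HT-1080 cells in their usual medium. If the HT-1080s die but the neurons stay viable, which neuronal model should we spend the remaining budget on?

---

Surviving neurons would only argue for a new model if active RSL3 had reached them under conditions that permit ferroptosis. Dead HT-1080 cells would show that the stock works, but they are being tested in a different medium, so I need to look at what the neurons are sitting in.

The obvious protectors are the vitamin E and other antioxidants in B27, and the antioxidant-free version removes those. Three differentiations cover an odd batch, while DMSO wells and blanks cover solvent effects and assay background. A day is usually long enough for RSL3 to kill sensitive cells.

That leaves the β-mercaptoethanol. At 0.1 mM it is in 400-fold excess over the highest dose, and RSL3 is a chloroacetamide that needs its electrophilic group intact. A free thiol could consume some of it in the dilution tubes and wells, although I am unsure how quickly at this concentration. I am more certain that β-mercaptoethanol helps cells obtain cysteine from cystine, supporting glutathione and related defences. RSL3 acts downstream of that supply, so protection need not be complete, but with doses ending at 250 nM, a modest shift could make the whole curve look flat. Results differ between labs on whether β-mercaptoethanol protects against RSL3. None of the planned controls would distinguish this from intrinsic resistance.

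I think protection by the medium is plausible enough that this result would not justify buying another neuronal model, especially one that might be grown with the same additive. Keep the budget for the ES-derived motor neurons. Wash them into medium without β-mercaptoethanol at treatment, vehicle wells included, and make the RSL3 dilutions fresh in that medium. Also run the HT-1080 check in the neuronal medium with and without β-mercaptoethanol, which should show whether the medium itself is blocking the killing.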